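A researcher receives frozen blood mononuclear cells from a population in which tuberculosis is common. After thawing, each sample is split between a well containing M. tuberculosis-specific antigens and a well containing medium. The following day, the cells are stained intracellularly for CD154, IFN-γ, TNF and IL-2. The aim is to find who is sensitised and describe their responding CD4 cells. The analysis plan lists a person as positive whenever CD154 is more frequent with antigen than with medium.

**Question 1. Which cells should decide a person's status, and why?**

Use CD4 cells that stain for one or more of IFN-γ, TNF and IL-2. These responses tend to be scarce before sensitisation and clear afterwards. CD154 can be plentiful in overnight cultures regardless of sensitisation, as inspecting each marker's raw frequency in medium may reveal. Taking away the medium value removes neither random variation nor non-specific effects of stimulation, so the plan risks a large overcount. CD154 still adds information on cytokine-producing cells, but its expression alone should be reported apart.

**Question 2. How do those cells yield a positive or negative call?**

Take the number of cytokine-positive cells and the total CD4 count from each of the person's wells. Analyse them with MIMOSA, a Bayesian mixture model, or else apply Fisher's exact test, one-sided, followed by Benjamini–Hochberg correction. Positivity requires a false discovery rate of at most 0.01 plus an antigen frequency at least three times that in medium. Thus a change from 0.15% to 0.24% fails however significant it is, while 0.03% to 0.12% qualifies provided it also passes the test. Describe memory and activation phenotypes only for people who qualify, because nothing removes background from those proportions. Some weak true responses will be excluded.

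**Question 3. How can the researcher tell whether this choice suits her laboratory?**

She should apply the identical protocol to people from the same population who are positive or negative by interferon-gamma release assay, preferably including some sampled on both sides of conversion. A worthwhile readout separates the groups, which medium wells alone cannot establish. This matters because the case against CD154 is based on sparse data, with inconsistent findings between laboratories. It may not apply to shorter stimulations or combined surface activation markers, and the unexplained signal could include real responses.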